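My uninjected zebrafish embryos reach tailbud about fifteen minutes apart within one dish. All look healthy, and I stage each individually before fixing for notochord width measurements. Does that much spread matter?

No, fifteen minutes is normal at tailbud, about ten hours into development, and differences in fertilization time alone can account for it. Staging each embryo individually already takes care of the spread.

Carry on as you are, using the same tailbud criterion for every group and fixing each embryo promptly when it gets there.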